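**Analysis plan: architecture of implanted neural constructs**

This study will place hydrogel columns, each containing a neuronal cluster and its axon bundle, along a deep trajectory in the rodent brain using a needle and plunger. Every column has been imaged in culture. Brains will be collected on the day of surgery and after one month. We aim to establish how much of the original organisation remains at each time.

The usual first choice would be to retract an open needle over a fixed plunger and attribute later abnormalities to degeneration. However, tissue can intrude during descent, even through a 420 µm opening, and compress the construct before release. Flush loading leaves the construct carrying the force. Our analysis therefore requires delivery with the tip covered.

**Preparation.** Needles of 534 µm outer diameter will receive polyurethane sheaths with inner and outer diameters of 559 and 686 µm. For 12 mm insertions, sheaths will measure about 20 mm, with exposed shaft above. One end will be closed with an electric bag sealer. The seal will be trimmed to 0.5 mm and given three axial cuts to release air and ease rupture. We will refine these in gel phantoms until seals tolerate insertion and part under gentle traction.

**Delivery.** The surgeon will load each construct with its deep end toward the tip, apply a sterile sheath, incise the dura, and advance to the target. With the needle rigidly fixed, the sheath will be raised with forceps to break the seal. Both will then be withdrawn over a plunger held by its own stationary arm.

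**Outcome.** A few animals euthanised immediately will isolate mechanical damage. Because thin sections can disrupt grafts and miss their full extent, we will take approximately 2 mm slabs enclosing the trajectory. These will be immunolabelled for about a week per antibody step, cleared, and imaged by multiphoton microscopy. Success requires distinct cell body and axon regions, with axons traversing the lumen, judged against each culture image. A preserved shell is insufficient.

**Interpretation.** Sheathing has only sparse, qualitative support, so any immediate compaction will prompt revision before we continue. Assessment of host injury will allow for a track about 65% larger in cross-section. One-month continuity will be reported separately, since perhaps half of grafts may lack it despite sound delivery.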